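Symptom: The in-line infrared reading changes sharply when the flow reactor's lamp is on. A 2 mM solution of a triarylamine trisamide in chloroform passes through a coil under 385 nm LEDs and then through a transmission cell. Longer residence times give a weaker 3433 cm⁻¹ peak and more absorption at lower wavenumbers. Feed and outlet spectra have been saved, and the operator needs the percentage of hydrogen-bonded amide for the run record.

Likely cause: Light has oxidised part of the stream. A few percent of radical cations can alter the spectra of several times as many molecules, apparently by forming mixed-valence aggregates with neutral ones. Free N–H loss therefore sets only an upper bound on bonding, and deducting the radical percentage does not correct it.

Action: Compute α = 1 − A/(cℓε) for feed and outlet, using the free N–H area A, total concentration c, path length ℓ and integrated molar absorptivity ε of the dissociated neutral compound. Record the feed as an estimate and the outlet as "at most", with its radical content from EPR against TEMPO.

Vary the residence time. If the loss tracks radical content and absorption at 1566 cm⁻¹ and 820 nm, oxidation may explain it. The broad 3200 cm⁻¹ band also belongs to oxidised species.

Record light-driven assembly only if 3290 and 1655 cm⁻¹ grow beyond a lamp-off run of matching age and temperature, and prompt scattering agrees. These assignments rest on few compounds, so confirm them with your residence-time series.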